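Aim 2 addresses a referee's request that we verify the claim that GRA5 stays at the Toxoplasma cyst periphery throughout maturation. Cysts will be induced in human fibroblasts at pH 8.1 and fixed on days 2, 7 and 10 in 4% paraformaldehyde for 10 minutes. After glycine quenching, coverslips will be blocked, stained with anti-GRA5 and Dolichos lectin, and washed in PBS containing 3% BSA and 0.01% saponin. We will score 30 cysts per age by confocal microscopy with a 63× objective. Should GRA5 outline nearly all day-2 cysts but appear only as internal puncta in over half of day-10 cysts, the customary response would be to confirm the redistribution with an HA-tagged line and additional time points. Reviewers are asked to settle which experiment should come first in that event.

Internal puncta could simply be GRA5 in dense granules, so the real observation would be a missing rim. Before calling that redistribution, I need to know whether this staining could lose the rim in older cysts.

Poor penetration through a mature wall is my first thought, but antibody that reaches internal puncta has already crossed the periphery. Optical limits don't fit either, since a 63× confocal should show a rim, especially with Dolichos marking the same plane. Glycine and BSA are unlikely to remove a signal selectively with age. Alkaline medium stresses the host cells, but that would be better pursued once I knew the pattern was real.

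Saponin is harder to dismiss. It lets antibody in by disrupting cholesterol-containing membranes, and GRA5 is a small protein inserted in the very membrane I want to see. Here it is present through blocking, staining and washing, after only ten minutes in an aldehyde that does not fix lipids. The concentration is mild and the day-2 rims would have survived it, but the cyst boundary is remodelled as it matures, so young cysts don't establish that old ones retain the protein. Peripheral GRA5 could wash out while the densely packed granule pool stays.

Dolichos also does more than mark the wall. It is a large, multivalent lectin that binds and can crosslink wall glycoproteins, which accumulate with age. It could therefore obstruct nearby epitopes in mature cysts while leaving internal ones available. A good lectin rim would exclude neither problem, because it reports wall sugars and not membrane preservation.

An HA-tagged line stained the same way could reproduce either artefact, and extra time points would only trace its onset. Both would cost weeks and could lend false confidence.

I'm confident a staining control should come first, though neither artefact is established. I would restain sister day-2 and day-10 coverslips of the existing strain, comparing the present protocol with longer fixation, one brief saponin exposure and detergent-free incubations and washes, each with and without Dolichos. Rims should be scored blind, with internal puncta confirming antibody access. A restored day-10 rim would support the original claim, and only its continued absence would justify making the tagged line.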